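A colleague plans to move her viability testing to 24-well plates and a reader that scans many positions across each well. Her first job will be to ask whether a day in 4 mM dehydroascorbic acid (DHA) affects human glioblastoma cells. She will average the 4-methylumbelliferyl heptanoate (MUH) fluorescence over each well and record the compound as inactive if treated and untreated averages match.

Scanning more positions cannot justify that verdict. Under this treatment, glioblastoma cells keep nearly the same MUH signal even though attached protein decreases by up to about half.

She should take the plate directly from the reader, wash it twice with cold PBS, fix it with 10% trichloroacetic acid (4 °C, 30 minutes), and measure protein with sulforhodamine B (SRB). Both results belong in her report as percentages of their untreated controls. Approve the plan with this addition, counting an SRB decrease beyond replicate scatter as an effect even when the fluorescence averages match.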